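A difference that arises early can vanish before anyone measures it.

In pooled stem cell screens, potent gene regulators trigger differentiation within a day. The affected cells then divide slowly and die more often while their neighbours multiply, so a late harvest loses strong hits.

Similarly, blocking protein synthesis reveals which genes need new protein to switch on. Some are held back initially but catch up, probably through stress signalling and lost feedback, and a late sample misclassifies them. Both endpoints conceal an earlier event.

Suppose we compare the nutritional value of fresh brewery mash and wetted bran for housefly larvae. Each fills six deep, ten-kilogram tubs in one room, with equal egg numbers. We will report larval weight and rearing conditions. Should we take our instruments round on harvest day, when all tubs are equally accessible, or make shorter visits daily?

Harvest day resembles those late samples, and here the fleeting event would be heat. Moist feed in bulk warms itself, then cools, so a stunted batch could be wrongly blamed on nutrition.

In black soldier fly rearing, diets sharing a room can differ by over 20 °C midway yet nearly match at harvest. Suspect the same for houseflies, and choose daily visits. Because the peak's timing is unknown, one early sample won't do. Probe every tub's core each day from setup and compare the curves. If they diverge, report growth as the combined effect of the feed and the conditions it generated.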